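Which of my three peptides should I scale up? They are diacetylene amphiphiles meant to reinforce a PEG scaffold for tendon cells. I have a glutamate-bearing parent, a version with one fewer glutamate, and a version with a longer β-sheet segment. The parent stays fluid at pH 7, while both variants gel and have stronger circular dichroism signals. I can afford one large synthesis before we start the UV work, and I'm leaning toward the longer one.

Put all three under the lamp before ordering, and keep the fluid parent in the running. Cutting charge or extending the β-sheet can improve assembly while sharply reducing polymerization. The likely explanation is that the reaction requires a precise alignment, which neither gelation nor circular dichroism establishes. A single charged residue can change the polymer signal twofold or more.

Make each up at about 5 mM in water with no salt added, beginning at pH 7 and adding samples at 5 and 9. Collect spectra over exposures from half a minute to an hour. Choose the peptide and pH by integrated absorbance across 400–700 nm, then test nearby pH values. A high A640/A530 supports ordered, blue polymer, although both measures are only comparative. Evidence across sequences is too limited to name your winner in advance.

Confirm the choice in PEG by measuring the modulus before and after UV at 1 Hz and 0.1% strain, with a nonpolymerizing control. Repeat after soaking in your medium, because salt solutions can soften these gels severalfold.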